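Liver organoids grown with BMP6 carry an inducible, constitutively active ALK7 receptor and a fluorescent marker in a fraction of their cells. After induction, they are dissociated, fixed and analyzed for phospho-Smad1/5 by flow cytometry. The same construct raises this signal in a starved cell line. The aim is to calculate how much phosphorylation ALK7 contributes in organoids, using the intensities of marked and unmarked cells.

Each cell's fluorescence above background comes from phospho-Smad1/5, whichever kinase made it. An unmarked cell has only the output of its BMP receptors, E. A marked cell also has ALK7's direct output, D. However, both pathways use Activin type II receptors, whose supply you have not increased. If ALK7 occupies some, only a fraction f of the BMP output survives.

The marked cell therefore gives S = fE + D, and the usual subtraction gives:

S − E = D − (1 − f)E.

This equals D only when E is near zero or f is near one. Starved cells meet the first condition. Weak expression or abundant partner favors the second. Otherwise, subtraction underestimates D, and the signal falls below normal whenever (1 − f)E exceeds D. That is plausible because ALK7's preferred substrates, Smad2/3, can keep D small.

One difference cannot determine two unknowns, so probe them separately.

1. Vary E. Compare marked and unmarked cells with BMP6 and with BMP ligands blocked, binning by expression. The low baseline approximates D, while the high baseline reveals loss. Unmarked cells verify staining, and BMP receptor knockdown shows what loss looks like.
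2. Raise f, which is the central test. Co-express ACVR2A, and run ACVR2A alone. Recovery or overshoot specific to the combination supports titration of the partner.
3. Raise D. Deplete Smad2/3 protein with and without ALK7. A rise that requires ALK7 supports substrate competition.
4. Remove E from that combination by knocking down the BMP type I receptors. Persistent signal supports direct phosphorylation.
5. Delete endogenous ALK7 to ask whether any restraint exists at normal expression.

Treat the equation as bookkeeping. Evidence for titration is indirect, and added ACVR2A might raise D as well as f, so rescue does not measure how much partner was occupied.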